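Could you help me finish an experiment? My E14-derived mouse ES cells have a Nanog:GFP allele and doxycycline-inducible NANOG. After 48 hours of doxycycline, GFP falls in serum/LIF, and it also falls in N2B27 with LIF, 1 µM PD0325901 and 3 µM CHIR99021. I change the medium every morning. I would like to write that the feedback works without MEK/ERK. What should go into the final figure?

Build the figure around PD0325901 (PD) alone in serum/LIF, and hold that sentence until you have the result. With CHIR99021 (CHIR) present, phospho-ERK disappears for about 4 hours after feeding but comes back from around 8 hours, even without doxycycline. Your cells may have active ERK every night. PD alone keeps it down for a full day, and I would expect it to abolish your GFP drop.

1. Grow four serum/LIF cultures containing no inhibitor, 1 µM PD, 3 µM CHIR, or both. Keep your N2B27 condition as a fifth, and give them all at least two passages to adjust.

2. Collect lysates 1, 4, 8, 12, 16 and 24 hours after each morning's feed, covering both days. Probe for phosphorylated and total ERK, loading PD and 2i together. Other labs have had mixed results, so you need this check in your own line. If the signal returns, vary one inhibitor at a time to find doses that hold it down.

3. Run wells with and without doxycycline in every medium, since PD alone can give about twice as much NANOG as 2i. At 48 hours, subtract background from the GFP medians and calculate 1 − (induced/uninduced). Use three or more biological replicates.

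4. Verify transgene induction everywhere. Weak inducers and Nanog-low cells barely autorepress anyway, which could mimic a drug effect.

5. Conclude dependence if repression disappears with sustained suppression and remains where phospho-ERK recovers. Back this up without CHIR, using 2 µM SU5402 or an Fgf4 or Fgfr2 deletion. Your original sentence stands only if GFP still falls with suppression verified for all 48 hours.

That residual ERK causes the repression in 2i remains an inference. For a direct test, retain CHIR, remove the rebound with extra PD or an ERK inhibitor, and see whether the repression goes too.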